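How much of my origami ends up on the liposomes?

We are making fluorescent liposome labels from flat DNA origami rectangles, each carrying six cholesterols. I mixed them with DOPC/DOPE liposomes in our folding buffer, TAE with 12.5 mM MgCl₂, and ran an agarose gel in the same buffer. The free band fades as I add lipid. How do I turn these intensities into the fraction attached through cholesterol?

Best answer: Rerun the experiment without magnesium in the origami, liposomes, gel or tank. Magnesium bridges DNA to zwitterionic headgroups, so your band could fade even without cholesterol. Adding NaCl to the tube is unreliable because sodium disperses in the wells, where magnesium from the running buffer could restore adsorption.

Exchange the rectangles into 50 mM HEPES, 500 mM NaCl, pH 7.6, using five 400 µL washes in a prerinsed 100 kDa filter (1,500 × g, about two minutes each). Confirm folding by atomic force microscopy, and make liposomes in that buffer too.

Try 2–5 nM origami with 0–500 µM lipid for an hour at room temperature. Cast and run 1.5% agarose in magnesium-free 0.5× TAE, at about 65 V for 90 minutes in ice water. The bound fraction is 1 − I/I₀, where I and I₀ are the free-band intensities with and without lipid.

Results vary between labs, so check that cholesterol-free rectangles stay unshifted at 500 µM lipid while yours give a defined band that shifts progressively.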